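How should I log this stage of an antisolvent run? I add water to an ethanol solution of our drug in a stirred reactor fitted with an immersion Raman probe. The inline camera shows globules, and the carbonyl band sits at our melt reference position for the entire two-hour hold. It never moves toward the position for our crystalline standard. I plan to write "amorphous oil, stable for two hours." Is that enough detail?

Those data argue only against your standard's crystal form. Another polymorph could share the melt's carbonyl position and grow inside globules that stay round. Withdraw samples from the bulk and any wall deposit early, midway and late in the hold. Examine them immediately, still wet, for crystalline order by polarized microscopy or diffraction. Also compare their complete spectra with the melt, including 2850–3100 cm⁻¹. Write "amorphous" only where the spectra agree throughout and no order is detected. Until then, log the physical form as unassigned.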